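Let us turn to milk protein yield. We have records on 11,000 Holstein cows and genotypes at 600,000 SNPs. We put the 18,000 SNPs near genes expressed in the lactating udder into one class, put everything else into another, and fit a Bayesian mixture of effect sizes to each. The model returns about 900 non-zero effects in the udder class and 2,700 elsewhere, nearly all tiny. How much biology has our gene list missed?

You cannot tell until you know what a perfect list would give. A model like BayesRC struggles to locate small effects, and the huge second class offers many stand-ins in linkage disequilibrium with the causal variants. Effects can therefore leak out of a list that missed nothing. With several thousand causal variants, the leak might be hundreds or thousands. That range rests on limited cattle simulations, so you must measure your own.

Keep these cows' genotypes and both classes. Draw causal variants only from the udder class, give them effects, and add noise to match the heritability of protein yield. Refit with the same settings, over several replicates. Then repeat with increasing fractions of the causal variants outside.

Now compare counts by class and effect-size component with the real table, and report every scenario that reproduces it. If the all-inside scenario does, our 2,700 effects cannot establish that anything was missed, although the list could still be incomplete. If it leaks little, and only scenarios with outside causes match, you have evidence of missed signal.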